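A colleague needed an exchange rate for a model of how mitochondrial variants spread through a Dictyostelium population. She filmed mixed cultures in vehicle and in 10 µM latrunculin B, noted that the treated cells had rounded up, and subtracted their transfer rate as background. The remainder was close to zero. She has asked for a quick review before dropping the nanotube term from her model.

Most people would reach for latrunculin too, since it often suppresses mammalian nanotubes. In Dictyostelium, however, this dose increases them about 25-fold despite the rounding, so her background may include tube traffic. She should keep the term for now and remeasure the rate as vehicle minus 50 µM cytochalasin D, with equal DMSO. Because the evidence is thin, she should verify by live imaging that cytochalasin leaves no tubes even alongside latrunculin B. The difference is cytochalasin-sensitive transfer, and assigning it to nanotubes requires seeing mitochondria cross them.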